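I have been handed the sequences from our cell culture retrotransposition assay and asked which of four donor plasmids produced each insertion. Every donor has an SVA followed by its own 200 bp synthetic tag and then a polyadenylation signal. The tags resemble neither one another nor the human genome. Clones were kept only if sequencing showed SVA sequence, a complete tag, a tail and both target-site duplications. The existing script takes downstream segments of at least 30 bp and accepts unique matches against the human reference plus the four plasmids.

My first question is whether either filter could throw away a real event. With natural SVA insertions, both could. The carried flank may be only about 9 bp, often just the source's own target-site duplication, and I would have to compare it directly with possible parents. Longer flanks may match several places because earlier offspring of the same source sit in the reference, and I would have to exclude those copies to find the origin.

Here, though, every retained clone has a complete 200 bp tag. None can fall below the length threshold. Each tag also occurs exactly once in the search database, so there are no sibling copies to compete with the right answer. A search for short matches would add nothing to the donor assignments.

I will therefore run the script as written, assign each insertion to the plasmid whose tag it matches, and tabulate the four totals. I will look over a few alignments as routine quality control and state that the counts describe the clones we retained.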